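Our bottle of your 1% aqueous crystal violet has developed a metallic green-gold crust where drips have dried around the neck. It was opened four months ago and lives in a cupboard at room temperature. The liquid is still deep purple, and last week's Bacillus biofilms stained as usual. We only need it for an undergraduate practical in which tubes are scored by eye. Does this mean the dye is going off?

No, your dye is fine. Solid crystal violet is naturally green with a metallic gold or bronze sheen, so the crust is simply dye left behind as the drips dried. It turns purple again when dissolved. Four months in a cupboard at room temperature is well within the usual life of a 1% solution, and last week's normal staining is the best evidence that it will do for your practical.

Wearing gloves, wipe the neck and cap threads with a tissue dampened with water or 70% ethanol, and put the tissue in your chemical waste. Avoid scraping the crust dry, because the dye is a suspected carcinogen and tiny flakes stain whatever they land on. Close the cap tightly to limit evaporation and return the bottle to its cupboard. Dispensing with a pipette will stop the crust from coming back.

For the class, use it at your usual strength, or dilute one part with nine parts water for a 0.1% solution, which stains tube biofilms well in 10 to 15 minutes and is easier to rinse out. Include a tube of uninoculated medium so students can see what background staining looks like. If you ever notice specks in the stained tubes, just pass the solution through filter paper.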